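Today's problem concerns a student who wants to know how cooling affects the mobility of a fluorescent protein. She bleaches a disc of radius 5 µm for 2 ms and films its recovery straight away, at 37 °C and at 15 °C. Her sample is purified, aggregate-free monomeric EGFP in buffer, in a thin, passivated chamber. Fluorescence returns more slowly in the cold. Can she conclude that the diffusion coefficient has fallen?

Recall when that conclusion would be risky. Inside a nucleus, a few percent of the molecules might move slowly. They would bleach more deeply than the others, and a one-component fit could then report a lower coefficient although the majority had not slowed. Some labs detect such a pool for free fluorescent protein and others do not, so in cells you check for it in your own residuals.

Now look at her sample. It is a single purified species in buffer, with no aggregates and with walls treated against sticking. Nothing here supplies a slow pool. Her bleach is also very short beside a recovery that takes tens of milliseconds or more.

She should therefore use the ordinary one-component analysis. For a uniform disc, D is about 0.224 times the radius squared, divided by the half-recovery time. She fits each temperature, looks over the residuals as with any fit, and takes confidence intervals from independent samples. A lower D in the cold means just what it seems to mean: the protein diffuses more slowly.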